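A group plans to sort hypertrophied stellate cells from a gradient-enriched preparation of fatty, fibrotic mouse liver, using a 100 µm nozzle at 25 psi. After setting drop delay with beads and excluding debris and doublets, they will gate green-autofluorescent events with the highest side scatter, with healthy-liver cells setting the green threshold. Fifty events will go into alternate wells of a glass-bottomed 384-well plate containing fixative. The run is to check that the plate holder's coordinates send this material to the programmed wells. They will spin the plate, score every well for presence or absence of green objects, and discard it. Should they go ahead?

What gets recorded at the end is whether each well contains any green object, and the group wants that pattern to show where the holder sent the droplets. For that to work, the sorted drops must carry something, it must remain visible, and the skipped wells must otherwise look empty.

My first doubt is the gate. In fatty, fibrotic liver, green autofluorescence with high side scatter could select pigment-laden macrophages or hepatocyte fragments as well as stellate cells, whose characteristic retinoid signal is excited by ultraviolet or violet light. That would matter for a study of stellate biology. Here, though, a macrophage marks a well just as usefully, and the plate is being discarded, so identity has no bearing on the conclusion.

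Next I wonder about delivery. Large cells can disturb droplet breakoff and arrive slightly out of step with a delay set on beads, so some sorted drops may be empty or stray. But each target well gets fifty events and needs only one visible object. Even at 20% recovery there would be about ten. The 100 µm nozzle at modest pressure is a reasonable choice, and any spray into neighboring wells is something a placement test with this material ought to reveal.

Could the objects arrive and then be missed? Retinoid fluorescence bleaches quickly, but they are scoring the green signal on which the events were selected, and that sort of autofluorescence generally survives fixation. Very fatty objects might float, yet cells that band in a dense gradient medium ordinarily sediment in dilute aqueous fixative, and again only a few need reach the glass. Fixative can add background, but a diffuse glow is unlike discrete objects, and the skipped wells provide a comparison on the same plate.

Finally, the alternating layout makes the errors of interest visible. A one-well offset changes the pattern, while drift or a larger shift shows at the edges because every well is scored.

The readout supports the narrow claim they want from it. They should go ahead as planned.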